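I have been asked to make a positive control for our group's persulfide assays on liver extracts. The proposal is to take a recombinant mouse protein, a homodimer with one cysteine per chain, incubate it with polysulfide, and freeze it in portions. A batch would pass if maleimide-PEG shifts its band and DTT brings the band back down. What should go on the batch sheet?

People will trust whatever I write on these tubes, so I need to know how the material runs before any PEG touches it. Single-cysteine SoxR variants would pass this very test after polysulfide, yet without the label they run partly or completely as dimers. My mouse protein could do likewise, and the proposed sheet would never show it.

I'll require three lanes from each treated batch: no additions, maleimide-PEG, and maleimide-PEG followed by DTT. They will go on a non-reducing gel without boiling. I also want intact masses with and without iodoacetamide, looking for 32 Da per extra sulfur and 89 Da for an alkylated persulfide.

A monomer in the first lane, together with a reversible shift, would make "persulfide control" a fair description. A dimer that goes missing in the second lane would give me two conflicting pictures of one tube, and a monomer mass wouldn't tell me what joins the dimer. I'd then try again after desalting, adding a PEG-free sample stopped with N-ethylmaleimide.

Any batch that still gives two pictures will be recorded as "forms a DTT-reversible adduct," and I won't distribute it as a defined persulfide standard.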